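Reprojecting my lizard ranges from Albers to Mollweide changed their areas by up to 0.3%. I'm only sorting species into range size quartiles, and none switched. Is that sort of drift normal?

Yes, that is normal, and since no species switched quartile, you can carry on with either set of areas.

Both projections are equal-area, but small differences arise for two ordinary reasons:

1. Mollweide is often calculated on a sphere, while Albers usually uses an ellipsoid. That alone can shift areas by a few tenths of a percent, depending on latitude.

2. Reprojection moves only the vertices and joins them with straight lines, so polygons with long edges change shape slightly.

A difference of 0.3% is far smaller than the uncertainty in the range boundaries themselves. Use the same projection for every species and name it in your methods.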